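Plant cells carrying an estradiol-triggered gene for making auxin can form extra callus tissue without receiving any estradiol. The gene leaks, and a little of this hormone goes a long way. Using uninduced cells as the zero therefore hides the gene's benefit.

A hormone receptor rebuilt to obey a synthetic chemical has a related flaw. Probably because some original affinity survives, abundant hormone still activates it, so the old and new receptors aren't independent switches. Sensitivity in one case, and dose in the other, make a remnant matter.

Exercise

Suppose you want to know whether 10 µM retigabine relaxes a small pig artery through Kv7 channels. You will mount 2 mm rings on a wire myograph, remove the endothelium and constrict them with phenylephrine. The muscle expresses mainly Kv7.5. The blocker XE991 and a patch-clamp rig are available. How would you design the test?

Solution

The test needs a condition with the pathway shut, and a responsive readout can magnify whatever stays open. Channels escaping XE991 would resemble the leaking gene, with retigabine pushing them as hormone pushes the rebuilt receptor. Relaxation might persist and falsely appear independent of Kv7.

The customary 10 µM XE991 can spare around half of Kv7.5-containing current, which retigabine can raise beyond its starting size. Kv7.4 shows little such rescue. Findings differ among laboratories, so establish what happens in this artery. Clamp isolated muscle cells, increase XE991 until block is nearly complete, and then add retigabine. Test rings at both 10 µM and that verified dose, with matched vehicle controls. Relaxation through Kv7 should weaken as block deepens.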